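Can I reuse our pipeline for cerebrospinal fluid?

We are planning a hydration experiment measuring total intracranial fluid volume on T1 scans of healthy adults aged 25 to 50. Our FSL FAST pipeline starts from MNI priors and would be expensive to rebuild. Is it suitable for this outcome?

Try about ten scans across your ages with current priors, none, and published age-matched prior-free averages kept active (`-P`). MNI seeding worsens gray and white matter overlap with manual labels compared with no priors, and fluid may suffer too. Age mismatch is unlikely to account for everything, with map bias, registration and tissue definitions all candidates for the rest.

If fluid volumes differ negligibly beside your expected hydration effect, keep the pipeline. Otherwise, hand-label those scans and choose the option with the best Dice overlap and signed volume difference nearest zero.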